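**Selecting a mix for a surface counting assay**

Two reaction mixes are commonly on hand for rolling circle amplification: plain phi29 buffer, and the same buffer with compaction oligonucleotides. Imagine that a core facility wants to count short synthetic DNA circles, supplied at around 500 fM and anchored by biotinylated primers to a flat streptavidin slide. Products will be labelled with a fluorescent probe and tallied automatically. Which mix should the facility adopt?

The usual choice is compaction oligonucleotides, because smaller products look easier to count. Yet a tidy image can contain far fewer spots than there are circles. Plain buffer is also unreliable, since its products can sprawl into dim, many-peaked shapes that software overlooks or divides.

A better starting point is to omit those oligonucleotides and add 15% PEG 4000, which can produce about one bright, round spot for each bound circle. A 40 µl reaction in phi29 buffer also takes 0.25 mM dNTPs and 8 units of polymerase, and runs for two hours at 37 °C.

That performance is known for one pairing of slide and enzyme. On other materials, compare duplicate 0% and 15% wells at about 100 fM, include a circle-free blank, and inspect raw images taken at matching settings. Before quoting absolute numbers, check a dilution series against captured circles, estimated by junction-spanning digital PCR as input minus unbound.

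The facility should therefore begin with PEG beside a plain-buffer control and, if it helps, refine the concentration between 10% and 20%.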